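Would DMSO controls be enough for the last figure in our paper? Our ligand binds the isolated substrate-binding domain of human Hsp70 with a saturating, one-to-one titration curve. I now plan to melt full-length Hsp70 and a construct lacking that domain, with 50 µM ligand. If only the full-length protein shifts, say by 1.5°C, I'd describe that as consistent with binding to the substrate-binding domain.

Yes, they would. The worry arises when a small shift lost on truncation is the evidence for a new site, because a detergent can produce that pattern in Hsp70. Results aren't uniform between labs, so in that situation you'd test one at your ligand's concentration. Your one-to-one binding to the isolated domain already locates the site independently of any melt. Run both constructs in triplicate with ligand and matched DMSO, subtract each vehicle melting temperature, and use your proposed wording if the pattern appears.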